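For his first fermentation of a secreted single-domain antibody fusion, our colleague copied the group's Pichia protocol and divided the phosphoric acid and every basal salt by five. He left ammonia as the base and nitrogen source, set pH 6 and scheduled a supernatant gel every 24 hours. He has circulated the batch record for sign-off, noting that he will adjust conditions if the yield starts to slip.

Waiting for the yield to slip could cost the whole batch. Dividing the acid by five also divides the initial ammonium by five, and the base pump only corrects pH. Proteolysis can then strike without warning and remove all the fusion before his next gel.

Amend the record to include 5 g/L ammonium chloride during medium preparation, before ammonia is added. The benefit has not been formally tested, so he should verify it by tracking ammonium and intact product every few hours once the glycerol feed begins.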